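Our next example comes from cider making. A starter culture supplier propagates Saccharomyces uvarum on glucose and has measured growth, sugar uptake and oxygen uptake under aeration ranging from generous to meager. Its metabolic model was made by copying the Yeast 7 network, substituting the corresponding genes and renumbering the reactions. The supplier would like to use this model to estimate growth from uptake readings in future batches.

When you copy a network, you copy its faults. In Yeast 7, an unsupported mitochondrial aspartate transporter, r_1117, permits a loop that exaggerates growth when glucose uptake is high relative to oxygen uptake. Entering both measured rates does not prevent this, and well-aerated batches can hide it.

So fix both uptakes, find the inherited transporter by its equation, and give it bounds of (0, 0) throughout. Take care to spare the true aspartate-glutamate exchanger. We cannot assume that a derived model behaves like its parent, so maximize growth before and after the edit and plot the errors against the glucose-to-oxygen ratio. Any improvement should appear mainly under meager aeration.

If those batches remain overpredicted, hold the worst at optimal growth and minimize the summed absolute fluxes. Trace any loop still running far faster than sugar uptake, check its proteins' documented functions, and close unsupported steps individually, rerunning every batch. Adjust ATP maintenance only afterward, because changing the cell's energy demand leaves a faulty route in place.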